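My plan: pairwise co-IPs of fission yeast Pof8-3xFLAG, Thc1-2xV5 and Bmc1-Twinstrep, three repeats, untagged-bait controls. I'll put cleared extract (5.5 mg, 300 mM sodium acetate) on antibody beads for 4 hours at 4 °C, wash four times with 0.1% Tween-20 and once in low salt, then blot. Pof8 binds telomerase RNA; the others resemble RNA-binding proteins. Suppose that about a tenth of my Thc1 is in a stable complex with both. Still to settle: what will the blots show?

Co-IP works best on soluble, reasonably abundant proteins whose contacts survive washing, and its usual interpretation assumes that nothing else links them. Yours are probably scarce and may all bind RNA, so both assumptions deserve a look.

Scarcity should be manageable. A tenth of the Thc1 in 5.5 mg of extract corresponds to all the Thc1 in 550 µg. Even at a rough 20% recovery, that exceeds a typical 50 µg input lane. A stable complex should also survive cold acetate buffer and mild Tween washes.

RNA could tether separately bound proteins, and 300 mM acetate would not reliably prevent it. Untagged controls would not reveal this either. However, you have supposed a real complex, so tethering could only add signal to bands that are already there. It would matter for a subsequent claim that the association is protein-mediated. For that, include a nuclease-treated arm and verify digestion, remembering that Benzonase works poorly at this salt concentration.

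The blots should show co-precipitation for all three pairs, with little or no partner in the untagged-bait controls. Pof8 and Bmc1 pull-downs should recover up to about a tenth of the Thc1 through this complex, and less after losses, leaving most in the unbound fraction. Thc1 pull-downs should contain both partners, at fractions that depend on their own abundance. Load a generous share of each eluate beside about 1% input, and expect clear partner bands representing modest recovery.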